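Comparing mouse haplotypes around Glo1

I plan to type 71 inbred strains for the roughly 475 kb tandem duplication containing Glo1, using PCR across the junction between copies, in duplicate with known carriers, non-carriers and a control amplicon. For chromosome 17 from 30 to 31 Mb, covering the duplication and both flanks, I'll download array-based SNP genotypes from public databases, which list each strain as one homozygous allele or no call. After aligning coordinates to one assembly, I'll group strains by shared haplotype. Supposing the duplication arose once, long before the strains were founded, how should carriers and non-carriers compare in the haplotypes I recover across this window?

My first thought is that a single origin should put all carriers on one haplotype, but that assumes the duplication is inherited like a stable SNP. Two directly repeated 475 kb copies offer a large target for unequal crossing over. This can collapse them to one copy, removing my PCR junction while leaving carrier-like sequence, and can exchange sequence with other backgrounds. Even rare events matter over so many generations, and ordinary recombination will also have eroded the flanks.

I also wonder what an array reports when the two copies differ. An inbred carrier then looks heterozygous, which these databases must record as a no call or a single allele. Only a few such sites could split carriers into artificial groups, and an old duplication has had time to acquire them.

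So I expect an imperfect correspondence: closely related carriers will cluster, but carriers overall will probably occupy several haplotypes, some shared with non-carriers, with excess no calls inside the duplication. I would not read that as evidence of multiple origins. I would group the single-copy flanks separately, treat internal no calls as possible differences between copies, and sequence the junction, since an identical breakpoint supports one origin. For non-carriers with carrier-like haplotypes, I would confirm copy number before considering them possible revertants, as they could also retain the ancestral unduplicated haplotype.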